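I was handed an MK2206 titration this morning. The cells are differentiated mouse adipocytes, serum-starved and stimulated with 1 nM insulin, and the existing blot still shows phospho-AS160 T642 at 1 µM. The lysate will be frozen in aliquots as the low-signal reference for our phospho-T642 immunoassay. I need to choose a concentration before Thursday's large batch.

My first thought is whether that leftover band is a fair reason to go higher. It would be a poor reason if I were trying to stop Glut4 translocation, which can cease with plenty of T642 phosphorylation remaining. Reports on that are mixed, so I would check surface Glut4 myself, dose from it and confirm rescue with resistant Akt2-W80A.

But these cells are becoming a reference for a phospho-T642 assay. The phosphorylation is exactly what I need to lower, and nobody will infer trafficking from it. The blot is the right guide.

I'll run vehicle and half-log steps up to 10 µM, with an hour of pretreatment and 30 minutes of insulin, plus an unstimulated well. I'll lyse cold with phosphatase inhibitors and normalize phospho-T642 to total AS160, keeping exposures in the linear range. Then I'll take the lowest concentration at which the signal reaches its floor while total AS160 holds steady. Once a pilot aliquot reads suitably low in the immunoassay, I can make the batch.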